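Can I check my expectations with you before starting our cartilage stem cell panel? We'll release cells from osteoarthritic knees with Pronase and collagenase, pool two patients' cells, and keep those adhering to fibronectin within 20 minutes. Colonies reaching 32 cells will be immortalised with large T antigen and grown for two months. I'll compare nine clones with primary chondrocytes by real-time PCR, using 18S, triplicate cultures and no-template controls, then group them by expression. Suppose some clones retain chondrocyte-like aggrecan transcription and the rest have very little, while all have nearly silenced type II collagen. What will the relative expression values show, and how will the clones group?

Relative real-time PCR works best on similar cells in which the reference RNA represents a similar share of the total. Here, dividing, T antigen-expressing clones are compared with largely quiescent chondrocytes, and T antigen can stimulate ribosomal RNA synthesis. More 18S per message would lower every clone's apparent expression. However, 18S tracks total RNA input closely, and messenger RNA generally rises with growth too. A residual shift of roughly twofold is plausible, but it would be broadly shared among clones and would not obscure differences of tenfold or more.

The comparison also relies on the calibrator retaining its phenotype. Chondrocytes lose type II collagen expression during monolayer expansion, so extensively passaged cells would understate the clones' deficit. Fresh or briefly cultured primary cells should express it strongly enough to give a clear contrast.

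Pooling two patients raises the possibility that the groups simply represent donors. This would require a large, consistent donor difference in aggrecan that survives cloning and two months of culture. That is possible, but clones from a single donor commonly vary widely, so it is not the leading explanation. It would also change only the interpretation of the groups, leaving the measured split intact. Short tandem repeat profiling would settle it, since finding both expression types within one genotype would exclude donor as the sole cause.

The expected pattern should therefore appear. With primary chondrocytes set to one, aggrecan will be around one, within a few fold, in the retaining clones and a small fraction of one in the rest. Type II collagen will be near zero in all nine, and differences among its very late Ct values should not drive the clustering. The clones will form two groups, aggrecan-high and aggrecan-low, both distinguished from chondrocytes by low type II collagen. These groups describe the cultured lines, and their existence as separate populations in cartilage would need tissue evidence.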